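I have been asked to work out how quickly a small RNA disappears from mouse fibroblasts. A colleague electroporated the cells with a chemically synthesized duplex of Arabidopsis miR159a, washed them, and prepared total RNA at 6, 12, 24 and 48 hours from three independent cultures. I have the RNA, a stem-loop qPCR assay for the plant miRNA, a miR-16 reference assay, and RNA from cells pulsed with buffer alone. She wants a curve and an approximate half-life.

Transfected cells and total RNA make me think about DNA carryover. When cells receive a plasmid encoding the precursor, that DNA can copurify and inflate the reading. Its signal mostly requires reverse transcription, so I would need DNase-treated and mock-treated aliquots, however clean the no-RT wells looked.

These cells received only synthetic RNA, though, and the mouse genome does not encode this plant miRNA. There is no precursor DNA for my target. The miR-16 reference is abundant enough that its genomic copies should be negligible. I can use the preparations as they are.

1. I will measure each RNA and check a few inputs around 10–20 ng, choosing a range where the target-to-reference difference stays constant and both assays amplify efficiently.
2. Assuming 10 ng is suitable, I will dilute to 2 ng/µL and put 5 µL into each 15 µL reverse transcription. Separate reactions for target and reference spare me from validating a primer mixture.
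3. I will run triplicate qPCR wells with the routine water and no-RT controls. The buffer-only cells will show any background, and I will use only points well clear of it.
4. For each sample, I will calculate ΔCt = Ct(miR159a) − Ct(miR-16), after checking that miR-16 holds steady over time.
5. I will express the remaining level as 2^−(ΔCt at that time − ΔCt at 6 hours).
6. I will plot ΔCt against hours for each culture. If the plot is straight, the half-life is one divided by the slope, since each added cycle represents a halving.

I will give her the mean and spread across the three cultures. I will call it an apparent half-life, because cell division also dilutes the RNA, and note that the assay counts molecules trimmed by a nucleotide or two at the 3′ end as well.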